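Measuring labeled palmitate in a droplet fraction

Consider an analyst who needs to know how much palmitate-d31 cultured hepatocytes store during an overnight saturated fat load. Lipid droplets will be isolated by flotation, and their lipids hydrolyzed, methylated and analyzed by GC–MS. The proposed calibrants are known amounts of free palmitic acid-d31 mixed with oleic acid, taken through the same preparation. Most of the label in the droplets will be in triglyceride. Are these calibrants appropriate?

After hydrolysis and methylation, free and esterified palmitate-d31 are the same methyl ester, and their original packing contributes nothing to the signal. Packing matters when chain order is read from Raman band shape. There, free acid mixtures miss the droplets of palmitate-loaded, fixed HeLa cells, and phospholipid references are used instead.

For GC–MS, add equal internal standard to samples and calibrants before processing. Plot the labeled ester's peak area, divided by the internal standard's, against amount, and read off the unknowns. The analyst should keep the free acid calibrants.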